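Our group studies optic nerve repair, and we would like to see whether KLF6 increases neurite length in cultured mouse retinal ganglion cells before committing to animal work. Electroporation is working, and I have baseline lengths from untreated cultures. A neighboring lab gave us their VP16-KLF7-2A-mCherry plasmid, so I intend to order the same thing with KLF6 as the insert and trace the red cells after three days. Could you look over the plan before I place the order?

Please change the order to plain wildtype KLF6, with its stop codon, in a CMV vector. Although your neighbors' design suits VP16-KLF7, it can strip KLF6 of most of its ability to lengthen neurites. You could see plenty of red cells, measure little growth, and cancel the animal work for the wrong reason.

Identify transfected cells with a second plasmid encoding EGFP. Make it one fifth of the DNA in each electroporation, with KLF6 making up the other four fifths. Order EBFP in the same backbone for the control, and use identical amounts. Expect cells that receive only EGFP to dilute the effect by about a tenth or less, provided co-delivery is good. Check that with KLF6 staining, and change the proportions if needed.

At three days, measure βIII-tubulin-positive neurites on at least 200 green ganglion cells per condition, then compare culture means from a minimum of three litters.

My caution rests on limited evidence from rat cortex, so the loss may differ in retina. If you later need one vector, first confirm in your cultures that it gives essentially the same gain over control as untagged KLF6.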